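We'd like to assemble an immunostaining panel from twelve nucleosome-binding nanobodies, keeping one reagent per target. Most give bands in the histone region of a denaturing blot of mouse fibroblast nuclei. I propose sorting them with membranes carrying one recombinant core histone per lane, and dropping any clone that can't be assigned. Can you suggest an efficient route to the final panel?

A nuclear lane delivers several histones to nearly the same patch of membrane, whereas each recombinant lane supplies just one. A clone needing two could therefore stain the first and fail all the others, and you would discard a distinct specificity.

Chromatibody is such a nanobody. It reliably binds H2A–H2B dimers and mononucleosomes in ELISA, but no individual core histone. It also detects the pair on denaturing blots, although that is an unmeasured visual pattern, and how many other clones behave this way is anyone's guess.

Give every membrane H2A–H2B and H3–H4 lanes alongside the single histones, in matched amounts, plus fibroblast nuclei. File clones that detect a lone histone under that histone. For those detecting only a pair, run an overlay by incubating each blotted subunit with its soluble partner before probing. Then compare subunits and complexes in ELISA wells coated at 10 µg/ml. Send clones with no purified-protein signal to a native binding assay.

Give each confirmed complex its own place in the panel, and take its best binder into staining tests.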